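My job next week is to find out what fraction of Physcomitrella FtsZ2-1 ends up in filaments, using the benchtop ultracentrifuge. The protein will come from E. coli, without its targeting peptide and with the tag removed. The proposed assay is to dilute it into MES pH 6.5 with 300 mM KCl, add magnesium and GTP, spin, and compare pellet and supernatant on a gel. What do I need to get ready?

I need a different buffer before anything else. This moss protein, when made in E. coli, aggregates at acidic or neutral pH and at higher salt. The proposed dilution would precipitate it, and I would count the precipitate as polymer because both land in the pellet.

I'll purify it in 25–50 mM glycine at pH 9.5–10.5 with 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Sodium inhibits its activity, so the pH gets set with KOH.

Each reaction will hold 7.5 µM protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol at 25 °C. One tube gets 2 mM GTP, one gets GDP, and one gets no nucleotide. Before spinning, I'll take a little from each for negative-stain electron microscopy, to confirm that filaments appear only with GTP.

The result will describe pH 10, which need not match the chloroplast. I'll drop the MES and report the extra fraction pelleted with GTP in glycine buffer, with the pH stated beside it.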